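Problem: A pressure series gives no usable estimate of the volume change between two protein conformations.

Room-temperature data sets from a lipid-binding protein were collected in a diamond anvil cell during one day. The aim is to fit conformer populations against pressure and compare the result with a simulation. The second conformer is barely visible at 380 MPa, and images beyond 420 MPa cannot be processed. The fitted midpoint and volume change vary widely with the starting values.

Likely cause: The series ends where the transition begins, so nothing constrains the upper part of the fit. Changing the fitting routine cannot supply those data. Diffraction may have ended because steady compression produced mixed conformers faster than the lattice could switch cooperatively.

Remedy: Extend the series by incubating a crystal overnight well below the transition.

1. Equilibrate crystals in a pressure medium in which they remain stable. Obtain the ambient structure in this medium too, since additives such as concentrated PEG can alter loops.
2. Establish where diffraction fails. If 420 MPa is uncertain, follow resolution and cell volume in an expendable crystal. Avoid borrowing a midpoint measured in solution.
3. Take an unused crystal to roughly two-thirds of that value, here 280 MPa, staying within the region of linear contraction.
4. Maintain that pressure for 12–16 hours. This is the essential step, and weakened diffraction alone does not justify ending it. Slow ramps and incubation above the transition are unproven replacements.
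5. Check the pressure, then increase it to a target beyond the transition. Increments of 50 MPa at intervals of 5–10 minutes are a provisional choice.
6. Record data when pressure and cell parameters have levelled off, and repeat at further pressures. If order is lost, replace the crystal and lengthen the incubation or move its pressure.

Verification: Graph cell volume against pressure and look for a discontinuity in either direction. Confirm the new conformation in the density before refitting. An abrupt cooperative switch may not justify a simple two-state equilibrium fit, and any fitted values describe the crystal, whose packing shifts the equilibrium. The jump in cell volume also includes solvent, so it is not the molecular volume change.

Limits: Support comes from a single protein and crystal form, so test the schedule on spare crystals. Expect no benefit if the protein unfolds or its new shape cannot pack.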